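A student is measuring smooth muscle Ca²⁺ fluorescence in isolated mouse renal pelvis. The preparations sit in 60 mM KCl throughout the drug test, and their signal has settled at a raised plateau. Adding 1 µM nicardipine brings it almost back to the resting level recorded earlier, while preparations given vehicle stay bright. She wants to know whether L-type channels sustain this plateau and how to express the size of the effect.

Start from the sources of the light. Within the indicator's roughly linear range, the plateau is F = R + L + T + U. Here R is resting fluorescence, L and T are the signals that depend on L-type and T-type entry, and U covers other sources.

A drug blocking fractions b and c of those two components produces a fall of approximately bL + cT. Reading that fall as L requires b to be near one and cT to be near zero.

During spontaneous pelvic waves, neither condition is assured. Cav1.3 may escape nicardipine, and isradipine may also block T-type channels. The two drugs can then give opposite answers, which calls for concentration series of both alongside a selective T-type blocker.

This tissue, however, is held in 60 mM KCl. Sustained depolarisation largely inactivates T-type channels, making T negligible. It also favours the inactivated L-type state that binds dihydropyridines tightly, pushing b towards one. The fall therefore approximates L, and the ordinary single-blocker calculation applies.

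1. Subtract background and measure resting fluorescence R, the plateau P, and the settled signal D after nicardipine, all in the same region.
2. Since P − R ≈ L + U and D − R ≈ U, calculate the fraction remaining as r = (D − R) / (P − R).
3. Calculate the same fraction, v, for vehicle preparations at matching times, to account for bleaching and rundown.
4. Express inhibition as 100 × (1 − r/v).
5. Average within each mouse, then report the mean and confidence interval across mice.

Her nearly complete reversal, with a stable vehicle signal, supports the conclusion that L-type channels sustain most of the KCl plateau. She can report that directly, as a finding about depolarised tissue, without adding further blockers.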